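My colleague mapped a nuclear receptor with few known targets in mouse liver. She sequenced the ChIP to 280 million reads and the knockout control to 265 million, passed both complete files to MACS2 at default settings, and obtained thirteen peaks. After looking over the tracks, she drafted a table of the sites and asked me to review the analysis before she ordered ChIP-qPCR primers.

Keep the calls and order the primers. A short peak list deserves suspicion when the ChIP is roughly ten or more times deeper than its control, because MACS2's internal scaling can then miss sites that random subsets near the control's depth would recover. Her libraries contain 280 and 265 million reads, so they are already matched and need little scaling. Discarding ChIP reads would correct no imbalance and could cost sensitivity. Using both files whole was right, and thirteen sites is plausible for this receptor. She can validate them against the knockout as planned.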